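A shared test condition flatters whichever candidate it happens to suit. Today's reading gave me an example. In standard calcium buffer, the yeast polysaccharide mannan binds a human lectin much better than its carboxylated derivative does. Extra calcium narrows the gap by helping only the derivative, possibly through charge screening. Part of the apparent defect therefore belongs to the buffer, and any modified material could be misjudged like this.

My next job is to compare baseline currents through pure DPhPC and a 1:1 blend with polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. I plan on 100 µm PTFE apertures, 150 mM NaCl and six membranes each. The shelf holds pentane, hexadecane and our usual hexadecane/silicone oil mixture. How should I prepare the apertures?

I too have an original and a modified material facing one preparation, and a recipe settled on for the original may handicap the newcomer. DPhPC is my native mannan, the blend is my derivative, and the oil left around the aperture is my buffer. If I reach for our usual mixture, I may conclude that polymer makes membranes inherently leaky.

The analogy can't choose the oil. That comes from a qualitative report, with no established mechanism: this hybrid leaks with hexadecane/silicone oil but seals with hexadecane alone, while DPhPC accepts either. So I need no titration, just the pretreatment that suits both.

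I'll start with a silicone-free chamber and film, apply a drop of 4% v/v hexadecane in pentane, and allow two minutes for evaporation. After each membrane has settled for five to ten minutes, I'll look for under 10 pA of leak at 100 mV and check capacitance to exclude an oil plug.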